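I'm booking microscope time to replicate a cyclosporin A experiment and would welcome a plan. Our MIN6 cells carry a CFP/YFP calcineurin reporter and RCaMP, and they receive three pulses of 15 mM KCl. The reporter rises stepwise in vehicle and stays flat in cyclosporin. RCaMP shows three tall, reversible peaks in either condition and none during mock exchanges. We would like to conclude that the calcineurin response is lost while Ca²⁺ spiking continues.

Keep your present pair of sensors. I would ask for sister dishes with YC-Nano50 if the drug flattened the Ca²⁺ trace or left it ambiguous, because RCaMP's modest affinity can hide small spikes. Here the flat trace belongs to the calcineurin reporter. RCaMP resolves all three spikes under cyclosporin, so its detection limit is no obstacle to your conclusion.

For the replicates, run vehicle and treated dishes on the same days with identical pulse timing. Add cyclosporin before stimulation and include it in the KCl and wash solutions. Retain the mock exchanges.

For each cell, subtract background and normalize the reporter ratio and red intensity to their starting values. Accept a spike when the red signal rises with KCl, clearly exceeds the mock response and recovers afterward. Then compare the calcineurin responses of spiking cells across the two conditions.

If the pattern holds, state that cyclosporin suppresses the reporter response while spikes persist in the same cells. Claiming that their amplitudes are unchanged would need a separate quantitative analysis.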